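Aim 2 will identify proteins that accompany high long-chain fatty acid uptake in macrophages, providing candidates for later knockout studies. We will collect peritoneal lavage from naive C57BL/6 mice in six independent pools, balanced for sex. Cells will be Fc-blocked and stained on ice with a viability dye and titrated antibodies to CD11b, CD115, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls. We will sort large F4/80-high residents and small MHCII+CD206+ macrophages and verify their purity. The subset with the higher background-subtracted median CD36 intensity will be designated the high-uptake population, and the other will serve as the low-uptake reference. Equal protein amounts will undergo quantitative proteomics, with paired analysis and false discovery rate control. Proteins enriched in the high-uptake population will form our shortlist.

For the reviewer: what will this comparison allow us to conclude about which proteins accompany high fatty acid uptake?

The proposal labels one population as high uptake without ever giving the cells a fatty acid. Everything therefore depends on whether surface CD36 ranks these two subsets in the same order as uptake would.

A long-chain fatty acid leaving albumin may be helped into the cell by CD36, but it can also cross the membrane without it. Once inside, it can diffuse back out unless it is captured by binding proteins or converted to acyl-CoA and then stored or oxidized. Sustained uptake thus depends heavily on steps that the antibody cannot see. CD36 itself also cycles between the surface and internal compartments, and it binds oxidized lipoproteins and apoptotic cells, so bright staining could reflect a scavenging role. The dimmer subset could plausibly take up more fatty acid, which would reverse the shortlist.

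Several technical worries are already answered. Fc blocking and viability staining limit false signal, staining on ice limits receptor internalization, and the fluorescence-minus-one controls address the differing backgrounds. Six independent pools with paired analysis should give reproducible protein differences. None of this connects those differences to uptake, however, and a larger cell can carry more CD36 simply by having more membrane.

Even a correct ranking would leave a problem. Large residents are mostly self-renewing cells with a GATA6-driven program, whereas the small macrophages are continually supplied by monocytes. I would expect their proteomes to differ widely in adhesion, antigen presentation and lysosomal machinery. With only two cell types, every such difference would appear to track uptake, and false discovery control would not remove it because the difference is real.

I am confident that the present comparison would identify proteins that distinguish the two subsets, but it would not establish which accompany high uptake. I recommend revising the aim so that cells receive a brief pulse of albumin-bound fluorescent long-chain fatty acid, with high and low fractions then sorted for proteomics from within the abundant large resident population. The pulse should end with a cold albumin wash, so that probe resting on the surface is not scored as internalized, and the fractions should be matched for scatter, so that the sort does not merely select bigger cells.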